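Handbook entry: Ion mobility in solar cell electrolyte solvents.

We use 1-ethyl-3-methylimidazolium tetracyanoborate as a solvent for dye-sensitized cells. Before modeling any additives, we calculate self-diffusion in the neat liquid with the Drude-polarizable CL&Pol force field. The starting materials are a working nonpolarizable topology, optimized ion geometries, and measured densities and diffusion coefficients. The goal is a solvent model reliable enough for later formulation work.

Treat the anion charges as unvalidated, however well the starting model performs. With Drudes present, CHELPG charges can make tetracyanoborate clump and cut both ions' diffusion to roughly a quarter to a seventh of its proper value. The remedy below is supported only for phosphonium salts at 298 K, so test it for this cation.

1. Compute atomic dipole moment corrected Hirshfeld (ADCH) charges from the optimized anion's wavefunction, using Multiwfn. The analysis partitions the density and adds charge-neutral corrections reproducing each atomic dipole. It avoids fitting buried atoms to an outside potential, which is the suspected weakness of CHELPG.

2. Give equivalent atoms their mean charge and require q_B + 4q_C + 4q_N = −1. Do not reduce the total, because polarization will be explicit.

3. Edit the topology, then generate the Drude particles. This order ensures that every core–Drude pair carries its atom's ADCH charge.

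4. Restrict Lennard-Jones well-depth scaling to cation–anion pairs, and verify this in the coefficient file. Extending it to cation–cation and anion–anion pairs can lower the density and inflate diffusion ten- to twentyfold.

5. Run a pilot alongside a copy that differs only in having CHELPG anion charges. Holding everything else constant isolates the effect of the charges.

6. Plot each anion–anion radial distribution function against the nonpolarizable one. Growth at short distances reveals aggregation.

7. Require agreement with measured density and diffusion together. If a future formulation lacks diffusion data, check its ranking against a related liquid of known viscosity. Correct ordering across cations is insufficient, since it can survive bad charges.

8. Diagnose failures before production. Slow, clustered ions point toward the anion charges, whereas a fast, expanded liquid points first toward step 4.

For other anions with buried atoms, repeat the comparison, because ADCH is not known to be better in general.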